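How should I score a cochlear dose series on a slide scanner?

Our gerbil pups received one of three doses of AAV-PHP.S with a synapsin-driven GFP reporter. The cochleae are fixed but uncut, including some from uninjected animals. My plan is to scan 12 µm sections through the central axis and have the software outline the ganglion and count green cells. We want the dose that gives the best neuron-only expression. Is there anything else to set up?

Change the sectioning before you cut anything. Synapsin-driven expression from this capsid can appear in most inner hair cells after neonatal injection. Your outline excludes them, and widening it will help little, because each axial section includes just a few.

Decalcify, then make 220 µm vibratome slices at right angles to the modiolus. Pick one per turn with the hair cell row and its ganglion together. Immunolabel GFP, calretinin for inner hair cells and parvalbumin for neurons, then clear. These slices need optical sectioning, so use a confocal at 40× for 30 µm stacks.

Have your software count all cells and green cells, per 100 µm of row and per ganglion volume. For hair cells, define green as exceeding non-neural background mean plus two standard deviations. At each dose, plot positive density against both total density and uninjected density, so that cell loss cannot pass for efficiency.

High local dose may drive hair cell labelling, but that explanation is unproven. Score the row even at your lowest dose.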